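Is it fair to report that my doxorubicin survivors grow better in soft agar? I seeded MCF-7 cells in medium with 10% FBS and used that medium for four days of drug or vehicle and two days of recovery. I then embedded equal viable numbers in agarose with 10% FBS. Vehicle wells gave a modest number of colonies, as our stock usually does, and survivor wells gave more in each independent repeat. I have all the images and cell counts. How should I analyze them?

A hasty report would give only a fold increase, leaving readers unable to tell whether many cells or very few formed colonies. Your interpretation is reasonable, though, and your control is the right one.

The baseline becomes doubtful when treatment takes place in reduced serum. That history can suppress the parental cells' later growth even in serum-rich agar, so an additional full-serum control is needed to interpret an apparent gain. You used 10% FBS for seeding, treatment, and recovery. There was no period of low serum, and another untreated arm would add nothing on that point. You can analyze the plates you have.

1. Confirm from your records that both arms were harvested alike and plated as single cells. Any counting gate should have included the large, granular survivors, since those cells can form colonies and belong in the denominator.
2. Use images taken at the same time after plating, normally within 10 to 20 days. Apply one minimum colony size to all wells, preferably with the labels hidden. Make sure that single enlarged cells are not scored as colonies.
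3. Calculate each well's efficiency as the number of colonies divided by the number of viable cells plated. Multiply by 100 if you prefer percentages.
4. Average the replicate wells for each arm within each experiment. Wells filled from one suspension are technical replicates, so the independent repeats determine your sample size.
5. Subtract vehicle efficiency from survivor efficiency for each repeat. Show both efficiencies, along with the mean difference and its confidence interval.

If that analysis supports the increase you see, state that cells surviving doxorubicin formed colonies in soft agar more efficiently than vehicle-treated cells. Include the dose, medium, and schedule in your methods as usual.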